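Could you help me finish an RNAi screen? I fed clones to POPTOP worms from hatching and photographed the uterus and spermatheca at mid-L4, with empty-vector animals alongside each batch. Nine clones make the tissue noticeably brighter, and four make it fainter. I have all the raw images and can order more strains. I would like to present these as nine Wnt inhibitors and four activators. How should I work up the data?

In the L4 somatic gonad, this multicopy reporter can gain brightness as nuclear POP-1 accumulates. Even losing LIT-1, which activates the pathway by driving POP-1 export, raises it two- to threefold. Your nine could therefore include activators. I would proceed as follows, putting most effort into steps 4 and 5.

1. Check the behavior in your strain, since other groups have had mixed results. Expect sys-1 RNAi to dim it roughly tenfold and a temperature-sensitive lit-1 mutant, shifted for the last day, to brighten it.
2. Divide background-subtracted intensities by those of matched controls. Basal signal is weak and noisy, so derive cutoffs from control variation. Label all thirteen clones simply as raising or lowering fluorescence.
3. Combine each bright clone with pop-1 or sys-1 RNAi, placing both fragments in one vector. The increase should vanish, although that dependence does not show that natural targets behave similarly.
4. Image GFP::POP-1 and LIT-1::GFP in the uterus and spermatheca. More nuclear POP-1 with less LIT-1 points to defective export. A whole-worm Western could hide this.
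5. Count seam cells as an independent output, since validated gonadal targets are lacking. Normal is 16 per side. Fewer suggests the unsignaled anterior fate, while about 35–45 suggests lost POP-1 repression. Your feeding schedule could miss this, so treat mothers, weakening the RNAi for essential genes.
6. In seam sisters, divide posterior nuclear GFP::POP-1 by anterior. Expect about 0.75 normally, approaching 1 as asymmetry fails.
7. Assign roles from fate and localization together. If a bright knockdown has excess nuclear POP-1 and too few seam cells, the gene probably restrains POP-1 and may promote signaling. Leave unsupported hits unclassified.

When you present this, explain that seam evidence is indirect, that the link between POP-1 and brightness is correlative, and that increased SYS-1 remains possible.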